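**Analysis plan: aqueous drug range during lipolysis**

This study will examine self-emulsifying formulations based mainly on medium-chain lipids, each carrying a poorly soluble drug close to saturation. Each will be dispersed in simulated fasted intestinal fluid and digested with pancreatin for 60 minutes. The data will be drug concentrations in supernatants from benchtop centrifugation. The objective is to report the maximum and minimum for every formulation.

The minimum will be sought in the first minutes of digestion, with lipase inhibited as soon as each aliquot is drawn. Drug can pass briefly into dense oil and precipitate before partly recovering, so the final reading could overstate the minimum considerably.

A pilot at the intended loading and enzyme activity will cover dispersion and 5, 10, 15, 30 and 60 minutes of digestion. Its lowest point will set the sampling time, with 5 minutes as the default. The pilot matters because the pattern is documented for only one acid and its salts.

The maximum will be sampled immediately before enzyme addition, when drug in fine droplets still counts as aqueous.

All aliquots will be spun identically, and supernatant will be withdrawn clear of the oil above the pellet. Percent aqueous will equal 100 × supernatant concentration / uncentrifuged concentration, corrected for enzyme and titrant dilution. Different loadings will be compared by absolute concentration.

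Unless the high approaches the total and the low falls well beneath it, the time course will be re-examined.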